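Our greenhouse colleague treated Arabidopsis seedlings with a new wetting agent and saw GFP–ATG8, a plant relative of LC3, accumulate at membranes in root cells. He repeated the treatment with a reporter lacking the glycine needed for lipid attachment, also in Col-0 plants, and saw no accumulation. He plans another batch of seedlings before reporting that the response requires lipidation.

Put both reporters separately into atg5-null plants before making that claim. Col-0 supplies its own lipidated ATG8, which might displace the mutant reporter however many seedlings he examines. Confirm that the null plants lack lipidated ATG8, then compare treated minus mock puncta for each reporter in each background, using a membrane marker to exclude aggregates. Recruitment of both in atg5 roots would show that lipidation is dispensable. Losing the response while the membranes persist would support his claim. The concern rests on limited mammalian evidence, so either outcome is possible.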